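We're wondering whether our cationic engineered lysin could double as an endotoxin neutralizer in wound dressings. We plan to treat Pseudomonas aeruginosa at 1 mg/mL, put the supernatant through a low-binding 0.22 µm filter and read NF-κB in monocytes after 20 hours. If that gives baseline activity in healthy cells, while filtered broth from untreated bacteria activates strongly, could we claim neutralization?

Your claim concerns the whole mixture, but your cells would see only one fraction. After any separation, something that has merely gone elsewhere can seem not to exist. When a digested membrane complex is run on a gradient, for instance, a ligand-labeled piece can be left near the top, so the main peak understates binding to that region.

Your missing piece could be on the membrane, possibly as lysin-bound aggregates that are still inflammatory. Removal would then masquerade as neutralization, although a wound would be exposed to everything. The broth control cannot distinguish these, because it contains no lysin.

So you couldn't claim it. With at least one lysin, filtration alone turns clearly active supernatant into a baseline reading. Assay whole lysate and unfiltered supernatant, keeping filtrate only as their paired comparison. Check sterility by plating 100 µL of each with the enzyme neutralized, requiring no colonies overnight at 37°C. Pursue the idea only if the unfiltered samples are also quiet and the monocytes remain viable.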